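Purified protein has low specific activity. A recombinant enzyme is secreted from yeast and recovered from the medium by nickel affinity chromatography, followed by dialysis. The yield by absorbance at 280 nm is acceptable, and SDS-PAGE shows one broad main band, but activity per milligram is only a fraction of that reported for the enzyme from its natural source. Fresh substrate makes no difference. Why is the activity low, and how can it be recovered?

The likeliest cause is heavy yeast glycosylation, which would explain the broad band and can impair folding or substrate access. Digest a denatured sample with Endo H or PNGase F. Collapse to a sharp, smaller band confirms N-glycans. To see whether they matter, treat native enzyme with Endo H and assay it beside a mock digest. If activity rises, deglycosylate routinely or mutate glycosylation sites, starting with those unused in the natural enzyme.

Next, consider damage during purification, especially loss of a metal or cofactor, or inhibition by leached nickel. Compare total activity in the medium, flow-through, eluate and dialysed pool to locate the loss. Add back any known cofactor. For nickel, treat with 1 mM EDTA, dialyse, then restore any required metal.

Much of the protein may instead be misfolded or incompletely processed. Size exclusion separates aggregates, while intact mass after deglycosylation reveals clipping or a retained leader or propeptide. If the enzyme has a long, flexible region rich in serine and threonine, sequence the band's N-terminus too, since O-glycans survive both digests and can make a fragment look full length or larger. Express at 20°C in buffered medium and harvest earlier to improve quality. A retained propeptide needs proteolytic activation, and a retained leader calls for redesigning the junction.

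Before recloning, check concentration by BCA, since medium pigments inflate A280, and match the published assay conditions and units. If nothing helps, move or remove the tag, then try a host closer to the natural source.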